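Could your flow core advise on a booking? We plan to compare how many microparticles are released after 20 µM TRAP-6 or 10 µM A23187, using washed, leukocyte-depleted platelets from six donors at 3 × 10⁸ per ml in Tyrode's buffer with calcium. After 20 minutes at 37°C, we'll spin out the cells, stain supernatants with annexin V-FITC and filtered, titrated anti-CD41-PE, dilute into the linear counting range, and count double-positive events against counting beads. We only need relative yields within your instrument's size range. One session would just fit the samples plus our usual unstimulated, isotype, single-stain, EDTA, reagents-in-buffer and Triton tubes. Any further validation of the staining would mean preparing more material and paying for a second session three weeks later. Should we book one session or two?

A second session is worth paying for if something could distort the comparison and escape the tubes already planned, so let's look for it. Antibody aggregates can pass for microparticles, but the antibody is filtered and titrated, we require two labels, and reagents in buffer will show what remains. Calcium can precipitate with the phosphate in Tyrode's, and EDTA alone could mislead us because it both dissolves precipitates and abolishes annexin binding. However, mineral particles should appear in the buffer tube and resist Triton, whereas vesicles dissolve, so that is covered too.

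Could the agonists be counted unequally? A23187 usually releases many more particles than TRAP-6, so several might cross the laser together and compress the difference. But we are already diluting into the linear range, which addresses exactly that. The ionophore is fluorescent, but it is excited mainly in the ultraviolet and is an implausible source of FITC and PE double positives. The agonists might also produce different proportions of vesicles too small to detect, which would matter for total release, but we only want relative yields within the instrument's range.

That leaves the identity of the events and the placing of the gates. Washing and leukocyte depletion remove most lipoproteins and competing cell sources, and CD41 marks platelet origin. The unstimulated tube shows the background from handling, EDTA sets the annexin boundary, the isotype checks nonspecific antibody binding, and single stains supply compensation. We will miss annexin-negative vesicles, but that follows from choosing to count double positives, and further staining validation would not change it. Each donor also provides both treatments, so donor differences are handled by pairing.

We are left with no staining question that a second visit is needed to answer, and can be confident in the design as it stands. Book one session.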